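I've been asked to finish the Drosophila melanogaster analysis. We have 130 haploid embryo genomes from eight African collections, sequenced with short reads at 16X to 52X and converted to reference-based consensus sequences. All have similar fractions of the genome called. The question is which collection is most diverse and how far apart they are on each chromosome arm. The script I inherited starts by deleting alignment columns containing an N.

That first command has to go. Ns concentrate at variable positions, so across 130 flies it could remove most polymorphism and pull everything toward the reference. I can verify this by raising the required call fraction stepwise and watching whether per-site polymorphism, π and reference distance fall.

Similar completeness doesn't reassure me either, since a nearly complete shallow genome can still undercount differences. What I need is a minimum depth for admitting a fly.

I'll mask each genome separately for low quality, heterozygous calls, positions within 5 bp of indels and tracts shared with relatives. Then I'll chart depth against distance to the reference and to a panel about equally related to all eight collections. Flies on the plateau go forward.

Their pairwise distances will be differences over all bases called in both, averaged per arm into π and Dxy. Collections without two deep flies get only π relative to depth-matched flies from our largest collection, over matching regions.

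Afterward I'll recheck the depth slope and rerun without inverted arms and admixed tracts, which could also change the ranking.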